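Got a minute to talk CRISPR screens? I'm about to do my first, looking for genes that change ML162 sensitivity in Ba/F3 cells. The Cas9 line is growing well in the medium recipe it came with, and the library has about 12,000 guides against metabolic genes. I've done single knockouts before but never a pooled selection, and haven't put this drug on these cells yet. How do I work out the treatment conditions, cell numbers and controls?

Start with an ML162 dose-response, and check that inherited recipe for 2-mercaptoethanol first. Some Ba/F3 media include it, and it can mask killing by the related GPX4 inhibitor RSL3, even though that drug acts downstream of cysteine supply. This varies between cell types and may not hold for ML162, so check it in your pilot.

1. Test roughly 1 nM to 10 µM for 48 hours, with and without 1 µM ferrostatin-1. If mercaptoethanol is present, wash the cells and compare medium with and without it, each with its own DMSO control. If growth holds up, omit it from all arms and drug dilutions, and choose doses from that curve. Use only doses that ferrostatin rescues, since ML162 has off-target toxicity.
2. Rehearse in flasks at screening density, keeping IL-3 and serum lot fixed, because sensitivity shifts with density and serum. Aim for 20 to 30% growth inhibition per round to find sensitizing knockouts, or 70 to 90% killing to find resistant ones. With this small library, I'd run both.
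3. Confirm Cas9 activity with a reporter or surface marker guide, ideally reaching 80% knockout, and titer the virus on these cells.
4. Infect 40 million cells at about 30% transduction, giving 12 million transductants, or 1,000 per guide. Do three independent infections if you can, select, and allow seven to ten days for knockout.
5. Freeze a baseline pellet, then split each replicate into DMSO and drug arms of at least 12 million cells, starting the harsh arm with about 60 million. Reseed with fresh drug every two days for 10 to 14 days, letting the harsh arm recover between pulses. Keep cultures below about a million per mL.
6. Keep 12 million cells at each passage and harvest. Amplify all their DNA, roughly 75 µg, across parallel PCRs, and aim for 500 reads per guide.
7. Compare drug with DMSO in MAGeCK. Nontargeting guides should be neutral, essential genes should drop out relative to baseline, and Acsl4 guides, if included, should enrich with drug.

An ML162 plus ferrostatin arm is worth adding to flag hits unrelated to ferroptosis. Freeze live cells before dosing too, so a misjudged dose won't cost you another transduction.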